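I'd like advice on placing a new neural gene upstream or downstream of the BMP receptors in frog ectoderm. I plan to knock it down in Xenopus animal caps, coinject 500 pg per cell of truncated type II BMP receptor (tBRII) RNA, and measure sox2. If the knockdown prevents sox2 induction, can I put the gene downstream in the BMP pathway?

Not yet, because tBRII suppresses Activin/Nodal signaling as well, and your gene could act in either pathway. Labs get differing results, so first blot your own stage 15 caps for phospho-Smad1/5/8 and phospho-Smad2 against tracer-only controls. If only the former drops, proceed. If both drop, try less RNA, though that remedy is unproven. Should no dose spare phospho-Smad2, switch to 20 µM dorsomorphin and repeat both blots. Assign the gene to the BMP pathway only under selective blockade. Otherwise, conclude just that the response to dual inhibition requires it.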